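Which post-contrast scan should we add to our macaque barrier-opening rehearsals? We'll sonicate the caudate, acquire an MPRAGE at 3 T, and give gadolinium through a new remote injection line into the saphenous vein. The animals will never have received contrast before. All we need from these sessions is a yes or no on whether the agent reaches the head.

Residual gadolinium can't mislead you in animals receiving their first dose. Your image will mix tracer in blood with tracer in tissue, which matters whenever one must be measured without the other. For outlining an opening, MPRAGE can hide faint leaks and FLASH can add vessels. That job calls for blood-suppressed T1-SPACE (TR 700 ms, TE about 6.4 ms), checked on your scanner since reports are mixed.

You may well miss some leakage here, but it can't change your answer. Gadolinium on either side of a cerebral vessel wall has reached the head. Simply repeat the MPRAGE after injection, and look for new enhancement in the venous sinuses and choroid plexus.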